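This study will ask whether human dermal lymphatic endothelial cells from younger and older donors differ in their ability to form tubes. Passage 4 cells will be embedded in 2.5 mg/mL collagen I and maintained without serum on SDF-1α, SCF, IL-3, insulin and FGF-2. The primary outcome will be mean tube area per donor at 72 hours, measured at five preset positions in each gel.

The first feed, given straight after polymerization, will additionally contain forskolin, SB239063 and tubacin, each at 10 µM, and IBMX at 100 µM. These drugs yield branched networks with open lumens within two to three days. On the five factors alone, we would largely be comparing cords that appear to fall apart. Drugs and factors will be replenished at 48 hours, and lumens will be confirmed in CD31 confocal cross-sections. We will compare the age groups using toluidine blue tube area from gels all grown in this supplemented medium.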